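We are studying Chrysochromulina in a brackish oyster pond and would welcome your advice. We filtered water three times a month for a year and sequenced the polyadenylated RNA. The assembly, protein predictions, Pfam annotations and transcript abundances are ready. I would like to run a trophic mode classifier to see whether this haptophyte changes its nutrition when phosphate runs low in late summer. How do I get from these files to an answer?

Build your Chrysochromulina bins twice, from different reference databases, and carry both versions through to the end. The classifier cannot tell a gene that is off from one your reference failed to capture. One database may therefore show a late summer change that another does not, and no amount of read bootstrapping will warn you.

Begin by looking up your species in EukProt and PhyloDB. Add transcriptomes for pond taxa they omit. Find out whether their entries come from the same material, because matching answers would then offer little reassurance.

Search your proteins against each with the settings held constant. Assigning best hits above 90% identity to species is reasonable, although unvalidated.

Next, total expression by Pfam for each species in each sample, once per database. Drop profiles below the model's completeness standard, such as a requirement for over 800 expressed Pfams. Reduce the rest to the selected features, put zeros in the gaps, transform them with the scaler fitted during training, and classify.

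Let each month's three samples vote within each database. Draw the results as two parallel rows, showing months with too little data differently from months that conflict. If the change appears in one row alone, leave it unresolved and examine which contigs and model features separate the bins. It is not established which database is better, whether merging them helps, or how often haptophytes are affected.

Under each row, plot that bin's summed transcripts per million for KEGG pathways covering photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy. Do this even where the rows agree. The last three also run in algae that are not feeding. Since this genus includes known mixotrophs, question any purely heterotrophic call made while photosynthesis genes remain expressed.

You can report a predicted shift when both rows show it and the pathways fit. Prey uptake measurements would be needed to confirm it.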